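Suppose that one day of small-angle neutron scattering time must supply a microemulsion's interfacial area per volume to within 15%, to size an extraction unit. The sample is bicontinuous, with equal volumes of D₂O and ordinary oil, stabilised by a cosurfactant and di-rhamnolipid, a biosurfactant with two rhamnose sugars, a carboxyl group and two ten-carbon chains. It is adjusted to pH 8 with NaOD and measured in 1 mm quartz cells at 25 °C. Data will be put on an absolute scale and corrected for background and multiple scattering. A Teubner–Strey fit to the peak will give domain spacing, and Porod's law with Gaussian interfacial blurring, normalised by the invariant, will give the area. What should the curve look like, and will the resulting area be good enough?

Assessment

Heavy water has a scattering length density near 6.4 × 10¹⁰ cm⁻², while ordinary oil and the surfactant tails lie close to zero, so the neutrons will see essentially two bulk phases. At the scale of the domains, that is enough to produce a broad peak and a dependable spacing. The area comes from much finer scales, where the picture omits the bulky rhamnose heads. At pH 8 they are also charged, with no added salt to screen them. If they scatter as a film of their own, their contribution falls roughly as q⁻² and could overtake the q⁻⁴ term. If they just soften the boundary, Gaussian blurring would suffice.

Choosing between these takes measurement rather than calculation. On the limited evidence available, this surfactant under these conditions gives a broad high-q shoulder that survives multiple-scattering correction. Its structural origin is unsettled, but the fit returns too sharp an interface and an area around 50% above geometric expectation.

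The planned area will probably not be good enough. Use the day to secure the spacing d, and size provisionally from the geometric estimate of 3.5/d, allowing a margin because 15% is not assured. Inspect q⁴exp(q²t²)I, with t the fitted blur, and reject the Porod result if it never levels off.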